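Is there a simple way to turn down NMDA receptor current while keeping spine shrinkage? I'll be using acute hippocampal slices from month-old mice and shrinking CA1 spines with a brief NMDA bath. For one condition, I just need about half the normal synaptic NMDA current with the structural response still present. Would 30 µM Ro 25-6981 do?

You want the shrinkage to survive, and that makes Ro 25-6981 a good fit. In your preparation, 30 µM halves synaptic NMDA receptor current while spines shrink as usual.

Trouble arises when someone reads that survival as evidence that GluN2B is unnecessary. The subunit is required, through signaling that needs no ion flow, and conantokin-G is the antagonist for testing that. You are making no such inference, and conantokin-G would remove most of the response you hope to keep. Go ahead with your chosen drug and dose.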